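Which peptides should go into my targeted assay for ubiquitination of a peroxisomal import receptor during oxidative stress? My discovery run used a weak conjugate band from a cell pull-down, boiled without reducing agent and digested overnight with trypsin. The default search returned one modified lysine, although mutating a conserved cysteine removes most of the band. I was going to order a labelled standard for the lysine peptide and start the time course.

Hold the order, because you may be missing the main site. Search again with 114.0429 Da allowed on cysteine, serine and threonine. Thioester-linked diglycine can outlast your workflow when abundant, though the evidence is sparse. For a weak band, repeat with room-temperature SDS and no thiols or iodoacetamide, processing a charged E2 and its catalytic serine mutant alongside. Even if those work, overnight alkaline digestion could erase a scarce site, so try Arg-C Ultra with Lys-C for 3 hours at pH 5, checking recovery on those controls. Then choose your targets.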